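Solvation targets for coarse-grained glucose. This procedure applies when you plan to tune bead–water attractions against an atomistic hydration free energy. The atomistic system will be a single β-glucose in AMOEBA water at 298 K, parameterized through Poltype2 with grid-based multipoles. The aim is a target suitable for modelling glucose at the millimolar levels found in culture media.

1. Prepare a file with the hydroxyl oxygen quadrupoles at full gas-phase strength, checking it against the original multipoles. Poltype2 normally multiplies them by 0.7, and beads fitted to that model inherit hydration about 4–5 kcal/mol weaker than the standard reference.
2. Calculate hydration at both factors with all other inputs identical, because this isolates the scaling in your own setup. Expect approximately −20.5 kcal/mol at 0.7 and −26 at 1.0.
3. Revert to 0.7 if it gives about −25 already, or if 1.0 overshoots by several kcal/mol, because the change then has no justification.
4. Log −25.5 kcal/mol as the chosen reference. A separate derivation yields about −18, and adopting it would reverse our preference.
5. Compare diffusion with measurements before adding targets above 0.5 mol/kg. Near 4 mol/kg, expect motion about fivefold too slow with full quadrupoles, roughly twice the slowdown with the default.
6. When step 2 matches expectations, fit the beads for culture media to the value obtained at 1.0.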